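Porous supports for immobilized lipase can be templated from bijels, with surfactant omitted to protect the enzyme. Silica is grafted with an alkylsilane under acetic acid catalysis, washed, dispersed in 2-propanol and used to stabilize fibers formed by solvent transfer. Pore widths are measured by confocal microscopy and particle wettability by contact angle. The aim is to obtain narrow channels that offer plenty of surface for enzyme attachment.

Set the silica's pH before it leaves water. After three washes it remains near pH 3, so add 0.1 M NaOH to a measured pH of 7–8, and only then exchange into 2-propanol. The particles remain more ionized and, at suitable grafting, yield channels roughly one tenth as wide. Contact angles hardly reveal the difference, and reasoning from electrostatic barriers to adsorption would wrongly favor the acidic particles. The evidence covers one silica and liquid system, so verify other formulations by casting at several pH values and grafting levels.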